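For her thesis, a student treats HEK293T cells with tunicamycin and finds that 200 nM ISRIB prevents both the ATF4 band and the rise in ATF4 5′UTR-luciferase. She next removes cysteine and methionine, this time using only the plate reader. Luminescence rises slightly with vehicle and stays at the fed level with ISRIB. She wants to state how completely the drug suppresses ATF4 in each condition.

The usual approach is to trust a reporter once it has been validated, but validation under ER stress does not cover starvation.

**1. What might a blot of her starved, drug-treated cells show?**

It may well show a band between the fed and starved intensities. A weakly induced reporter can return to baseline while endogenous ATF4 is only partly reduced. The cause is unsettled, with limited luciferase synthesis and ATF4's own transcription and turnover among the possibilities.

**2. How should she measure suppression?**

She should collect both readouts at one time point from untreated, tunicamycin-treated and starved cells, all with and without ISRIB. After checking that induction clearly exceeds replicate scatter, she should divide the drop caused by ISRIB by the rise caused by stress, separately for each assay and stress.

**3. Which number belongs in her conclusion if they disagree?**

She should list both, but any statement about ATF4 protein rests on the blot. The blocked tunicamycin response shows that the drug worked. She cannot borrow a correction factor, because the discrepancy is unquantified and thinly documented.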